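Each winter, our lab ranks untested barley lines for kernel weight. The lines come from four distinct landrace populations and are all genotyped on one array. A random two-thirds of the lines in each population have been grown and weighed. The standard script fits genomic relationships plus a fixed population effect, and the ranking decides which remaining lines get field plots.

1. Confirm that each candidate's population has phenotypes. When one is absent from training, fixed structure terms can damage its internal ranking, which calls for intercept-only genomic BLUP and validation on whole omitted populations. Here, all four are represented.
2. Run the standard script and rank as usual, because the population effect should make little difference.
3. Use random cross-validation, scoring correlations within populations, because it matches how these candidates were sampled.
4. Check an intercept-only fit on the same folds, since findings vary between labs. Expect a near tie.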